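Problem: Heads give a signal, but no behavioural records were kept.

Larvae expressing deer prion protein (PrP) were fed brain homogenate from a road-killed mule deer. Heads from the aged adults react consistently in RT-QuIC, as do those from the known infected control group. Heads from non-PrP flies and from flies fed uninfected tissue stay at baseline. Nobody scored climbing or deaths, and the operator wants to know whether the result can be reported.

Climbing and survival records are essential when flies have been fed blood or a blood fraction. Infected blood can accelerate decline and death without producing detectable seeding, so head assays miss it. These flies received brain, which does produce seeding when infected. RT-QuIC is an appropriate readout, and the usual checks are enough.

1. Match the plate map to the vial records, confirming the genotype, donor and collection age of each pool of heads.

2. Confirm that test and control heads were collected at the same age and prepared at the same dilution.

3. Inspect the plate controls. The positive control should react within its normal time window, and unseeded wells should remain below threshold. Repeat the plate if either fails.

4. Inspect the curves from PrP flies fed uninfected tissue. Their flat baseline shows that the transgene and fly material are not triggering the reaction by themselves.

5. Inspect the curves from non-PrP flies, checking that these carried the same driver and ate the same sample. Their lack of signal argues against leftover inoculum as the source of the reaction.

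6. Apply the laboratory's established fluorescence threshold, cutoff time and required number of positive replicate wells. Do not adjust these after seeing the curves. Retest a retained aliquot if the result is borderline.

7. If the criteria are met, report that prion seeding activity was detected in PrP flies exposed to this deer's brain. State the inoculum dilution, fly age, replicate counts and control outcomes. Any official diagnosis should follow the usual approved testing of the deer's own tissue.

The pattern described is an ordinary positive result. There is no need to rear another cohort for climbing tests before reporting it.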